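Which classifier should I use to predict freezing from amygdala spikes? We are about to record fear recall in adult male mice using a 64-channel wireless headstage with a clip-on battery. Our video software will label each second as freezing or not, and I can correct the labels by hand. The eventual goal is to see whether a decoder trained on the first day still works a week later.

Check that you can get valid labels before choosing a classifier. Mice may prop that headstage on the floor or wall, leaving rest and freezing inseparable even by hand. Your decoder could then learn resting.

Evidence is slim, so test your setup first. Take session-length side videos of habituated, unconditioned mice with and without the device. If it causes propping or excess immobility, try lighter hardware or a counterbalanced tether and retest. If that fails, decode tone versus baseline instead, and measure freezing in another cohort without headstages.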